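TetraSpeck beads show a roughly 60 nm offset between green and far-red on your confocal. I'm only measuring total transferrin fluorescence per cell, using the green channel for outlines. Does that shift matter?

No, a 60 nm shift won't matter for total fluorescence per cell. It is well below confocal resolution and tiny beside a cell 10 to 20 µm across, so you can measure without correcting it.

If your outlines are tight, expand them by a pixel or two in all conditions to capture signal at the edge. You would only need to register the channels if you later measure colocalisation in individual endosomes.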